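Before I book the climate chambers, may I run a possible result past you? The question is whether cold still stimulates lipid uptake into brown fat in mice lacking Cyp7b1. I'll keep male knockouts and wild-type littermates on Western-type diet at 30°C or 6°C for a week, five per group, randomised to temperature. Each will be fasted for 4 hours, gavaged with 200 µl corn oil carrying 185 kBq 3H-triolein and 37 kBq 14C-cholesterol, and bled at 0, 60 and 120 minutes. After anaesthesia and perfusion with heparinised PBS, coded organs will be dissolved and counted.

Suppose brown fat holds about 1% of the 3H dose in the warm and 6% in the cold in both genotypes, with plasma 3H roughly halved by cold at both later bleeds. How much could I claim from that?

Counts in brown fat depend on how much tracer the blood offers and how avidly the tissue takes it up. Perfusion removes the blood, and heparin helps release particles stuck to the endothelium, so the counts should mostly represent lipid taken into the tissue.

My first thought is about the oral route. Cyp7b1 contributes to bile acid synthesis, and bile acids help absorb fat, so genotype or temperature could alter delivery from the gut. Could that produce your pattern? For delivery alone to take brown fat from 1% to 6%, the tissue would need to see roughly six times as much circulating label in the cold. Yet you would be seeing half as much at both bleeds. Poorer absorption could explain the lower plasma counts, but it would lower the brown fat counts too. Six times the uptake from half the plasma level suggests something like twelvefold greater clearance by the tissue, though that is very rough with so few bleeds.

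Could an absorption difference be disguising an unresponsive knockout? The same argument applies within that genotype: its brown fat gains label while its plasma level falls. And the classical Cyp7a1 pathway remains intact, so I wouldn't expect gross fat malabsorption anyway. Absorption doesn't change the reading.

Five mice per group should be ample for a sixfold effect with ordinary scatter, although a modest genotype difference could be missed. I would analyse log uptake by genotype and temperature, and report each cold effect along with the confidence interval for the interaction.

So you could claim that a week of cold strongly stimulates uptake of dietary triglyceride-derived fatty acids into brown fat without Cyp7b1, by about sixfold and much as in wild-type littermates. In these males on this diet, Cyp7b1 would not be required for that response. Go ahead and book the chambers.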